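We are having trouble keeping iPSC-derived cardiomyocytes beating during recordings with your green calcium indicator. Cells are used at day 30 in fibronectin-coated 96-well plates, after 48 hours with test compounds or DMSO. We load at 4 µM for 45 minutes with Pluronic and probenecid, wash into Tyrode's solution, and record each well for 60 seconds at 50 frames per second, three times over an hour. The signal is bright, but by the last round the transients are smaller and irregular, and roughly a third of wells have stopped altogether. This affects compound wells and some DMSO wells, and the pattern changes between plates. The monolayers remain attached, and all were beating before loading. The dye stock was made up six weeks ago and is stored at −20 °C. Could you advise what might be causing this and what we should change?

The likeliest cause is phototoxicity, made worse by heavy dye loading. Three minutes of excitation can generate enough reactive oxygen species to disrupt beating, and the failing DMSO wells point to the assay conditions.

To separate the causes, run one vehicle plate with wells that are loaded and recorded as usual, loaded but kept dark until the last round, loaded without probenecid and kept dark, or left unloaded in Tyrode's. Spread the groups across the plate and score beating in dim brightfield at the start and after an hour.

1. If only the repeatedly recorded wells fail, light is responsible. Cut excitation to about a quarter, use 2×2 or 4×4 binning, and record for 15 to 20 seconds with the light off between recordings. Keep 50 frames per second, since a lower rate won't reduce the dose under continuous illumination.

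2. If both dark, loaded groups also fail, the indicator is probably buffering calcium or stressing the cells. Try 1 µM for 20 minutes, with Pluronic at 0.02% or less, followed by 20 minutes of recovery. Your bright signal suggests there is room to do this.

3. If omitting probenecid rescues the dark wells, leave it out. It can affect cardiomyocyte calcium handling, and dye retention is often adequate for an hour without it.

4. If unloaded wells stop too, check the environment, especially if failures cluster at the edges. Hold the wells at 37 °C, limit evaporation, and wash gently with warm Tyrode's at pH 7.4 containing glucose and about 1.8 mM calcium. Uneven cooling could explain the variation between plates.

The stock is unlikely to be at fault, as degraded dye usually loads poorly.

For your next compound plate, I'd combine lower loading, less light and no probenecid, and require DMSO wells to hold a steady rate through all three rounds. If they still decline, use separate wells for each time point. Repeat the affected plates before attributing any arrhythmia to the compounds. A compound could make cells sensitive to light that DMSO wells tolerate, so confirm any hits by comparing beating in dim brightfield between compound and DMSO wells that were loaded but kept dark.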